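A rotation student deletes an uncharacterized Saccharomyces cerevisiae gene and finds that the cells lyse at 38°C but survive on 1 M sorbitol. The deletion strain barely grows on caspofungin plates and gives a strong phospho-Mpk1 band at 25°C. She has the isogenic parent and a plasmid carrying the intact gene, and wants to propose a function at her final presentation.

Question 1. Most people would first complement the deletion, then propose a wall assembly function. Why is that insufficient?

Answer. Complementation identifies the responsible gene without explaining the stress. Cells that retain glycerol develop high turgor and fortify their walls. Heat adds stress, caspofungin prevents fortification and sorbitol offsets the pressure, so they mimic cells with weak walls.

Question 2. What should she measure?

Answer. She should suspend washed log-phase mutant and parent cells in water at an A600 near 0.7, then track A600(t)/A600(0) with and without 150 µg/ml Zymolyase 20T. She should also assay intracellular glycerol in unstressed cultures, correcting for density and using fps1Δ as a positive control. Slow digestion with abundant glycerol suggests pressure, whereas quick digestion with ordinary levels suggests a defective wall.

Question 3. How can she establish the cause?

Answer. She should remove both GPD1 and GPD2, since one deletion may be insufficient. Relief of all three phenotypes implicates glycerol. The tests must agree, because a defective wall can also resist digestion after remodeling.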